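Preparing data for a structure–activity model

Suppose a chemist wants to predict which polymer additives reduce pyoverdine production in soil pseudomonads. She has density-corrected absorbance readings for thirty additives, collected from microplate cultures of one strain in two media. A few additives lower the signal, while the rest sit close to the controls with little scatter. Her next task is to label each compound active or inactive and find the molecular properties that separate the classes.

A model inherits the errors in its labels, and here the inactive labels need checking first. Wells can restrict oxygen supply and hold down control production in either medium. Compounds that would cut pyoverdine by half or more in a flask may then be labeled inactive, and the model will learn the wrong boundary.

Before fitting, retest the apparent negatives in Erlenmeyer flasks one-tenth full, shaken near 180 rpm, at the highest screened dose that permits normal growth. Use one of the original media and run matched plates, giving each format solvent controls and at least three biological replicates. At comparable growth phases, measure supernatant absorbance at 405 nm, subtract compound-only blanks and divide by density. Calculate the treated-to-control ratio and its confidence interval within each format.

Assign an inactive label only when both intervals exclude meaningful change. Where formats disagree, keep both values and obtain dose responses in the responsive vessel. How often labels will change is unknown, since the evidence is limited. Without this check, the model predicts only microplate behavior.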